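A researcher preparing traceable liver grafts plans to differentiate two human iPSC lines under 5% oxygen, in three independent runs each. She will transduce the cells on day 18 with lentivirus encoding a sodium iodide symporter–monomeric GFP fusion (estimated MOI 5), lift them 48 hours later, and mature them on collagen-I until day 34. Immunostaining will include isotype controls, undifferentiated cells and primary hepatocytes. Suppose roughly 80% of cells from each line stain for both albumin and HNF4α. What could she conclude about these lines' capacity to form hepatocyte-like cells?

The first thing I would consider is whether anything she adds could imitate the markers. Albumin from medium supplements can stick to cells or be taken up, and isotype controls would miss that. However, it would have to be recognised by her antibody throughout most of the culture, and it could not explain nuclear HNF4α in the same cells. A human-specific albumin antibody largely removes the concern. GFP adds green fluorescence, but the fusion sits mainly in membranes and is easily avoided with other channels. Routine fixation and permeabilisation should not create this double pattern.

The virus, any transduction enhancer and the symporter could stress the cells, but that would tend to impair differentiation. The symporter has little substrate to transport in ordinary medium, while 5% oxygen is compatible with hepatic differentiation. None of these is a plausible source of widespread false positives.

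Lifting and replating on collagen-I can favour hepatic cells, with others lost in the washes. That could raise the final percentage appreciably, so it describes purity at day 34 and not the fraction of starting iPSCs converted. Selection still cannot supply hepatocyte-like cells unless the lines make them.

She can therefore conclude that both lines readily form hepatocyte-like cells under this protocol, giving about 80% albumin and HNF4α double-positive cultures after transduction and replating. Adult-level function would need separate evidence, such as albumin secretion and cytochrome P450 activity, and claiming that transduction has no effect would need an untransduced comparison. Neither is required for her conclusion about capacity.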